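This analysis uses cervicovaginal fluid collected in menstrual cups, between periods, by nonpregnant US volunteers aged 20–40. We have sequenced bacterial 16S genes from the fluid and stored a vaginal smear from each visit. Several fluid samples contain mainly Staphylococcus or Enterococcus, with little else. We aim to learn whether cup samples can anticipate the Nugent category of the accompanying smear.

We will provisionally predict 0–3 for samples dominated by either genus. Summing morphotype points would give 4–6 because lactobacilli appear absent, but vaginal communities of these kinds most commonly receive low scores. That expectation rests on rare subtypes and may not transfer to cup fluid. We will therefore score the smears blind, cross-tabulate categories separately for each community subtype, and report numbers of both volunteers and specimens. Where enough volunteers contribute, each subtype's most frequent observed category will become its prediction. Low scores will not be taken to establish Lactobacillus dominance.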